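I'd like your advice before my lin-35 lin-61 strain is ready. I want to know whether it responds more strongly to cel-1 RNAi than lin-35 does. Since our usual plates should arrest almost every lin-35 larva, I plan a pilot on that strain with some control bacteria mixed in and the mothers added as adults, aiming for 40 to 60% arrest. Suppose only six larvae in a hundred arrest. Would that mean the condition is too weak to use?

No, that reading would be a reason to try the double. A lin-35 baseline near 5% can go with roughly 50% arrest in lin-35 lin-61, so your target window could exclude a condition that works well.

Those figures belong to a particular protocol, which I would copy in full:

1. Equalize the cel-1 and vector cultures by OD600, then combine them 2:1 for seeding.
2. Take first-day gravid adults reared on OP50 at 20°C and feed them this for 24 hours.
3. Collect eggs for 4 hours on fresh plates of that food and remove the mothers.
4. Hold at 20°C and count L2 arrest when vector-fed animals of the same genotype become adults.

Your pilot would not show that the dose curve is steep. Dilution probably plays a part, but starting late and feeding briefly could account for much of the loss. To find out, give lin-35 100%, 67% and 25% cel-1 and vector under identical timing.

Keep the low baseline and run the double beside both singles.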